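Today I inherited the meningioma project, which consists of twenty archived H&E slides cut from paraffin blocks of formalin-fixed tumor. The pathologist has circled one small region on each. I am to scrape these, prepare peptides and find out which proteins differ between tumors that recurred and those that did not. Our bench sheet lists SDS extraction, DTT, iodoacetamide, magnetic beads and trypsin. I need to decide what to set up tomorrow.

My first instinct is to follow the sheet as written. But these slides carry eosin, the probable reason that H&E lysates lose up to four fifths of their peptide yield when reduced and alkylated directly. I'll therefore start with SP3: capture the extracted protein in roughly 70% acetonitrile and do two 70% ethanol washes and an acetonitrile wash. DTT, iodoacetamide and trypsin can wait until the beads are in ammonium bicarbonate. That ought to give near-normal recovery. The evidence is slim, so I'll first compare total peptide from spare stained and unstained sections, prepared both ways.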